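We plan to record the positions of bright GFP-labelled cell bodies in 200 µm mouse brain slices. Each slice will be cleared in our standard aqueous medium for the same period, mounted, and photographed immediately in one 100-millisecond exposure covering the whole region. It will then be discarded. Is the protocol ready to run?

Whenever a prepared sample carries a perishable signal, ask how long it must last, because continuing decay shortchanges whatever is measured late. GFP in cleared tissue dims over days and with repeated illumination, making later fields look thinly labelled. Long acquisitions therefore benefit from 1% (w/w) EDTP (Quadrol) in the matching solution, mounting gel and bath.

That distortion needs a wait on the microscope or accumulated exposure, and this plan supplies neither. All cells in a slice are recorded simultaneously, on their first exposure, straight after identical preparation. The protocol is ready as written. Use the standard medium, take the single image and mark the cell positions.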